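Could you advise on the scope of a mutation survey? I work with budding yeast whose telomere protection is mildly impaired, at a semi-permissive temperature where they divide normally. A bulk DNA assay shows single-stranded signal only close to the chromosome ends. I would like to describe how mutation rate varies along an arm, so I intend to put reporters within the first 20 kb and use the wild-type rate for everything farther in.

Extend the series past 90 kb before assigning the wild-type rate anywhere. Growth and bulk DNA measurements can both miss rare cells resected for 70 kb or more. Those cells matter because exposed DNA is hypermutable: exposure in just 1% of surviving divisions, at 300 times the usual mutability, would quadruple the rate.

1. Remove native CAN1 and insert it near 30, 50, 70 and 100 kb in separate mutant and wild-type strains. Plan for about fourfold at 50 kb and no excess by about 90 kb. The evidence covers only one allele and arm, so let your series set the boundary.
2. Look for uncapping with Ddc1 foci.
3. Use 23°C for maintenance and selection, and your semi-permissive temperature for at least twelve test cultures per strain. Twofold effects need more.
4. Obtain rates from μ = f/ln(Nμ), where f is mutant frequency and N is final cell number, and compare medians with 95% confidence intervals.
5. Beyond the last essential gene, use linked ADE2 on low adenine to set aside red arm-loss colonies.
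6. Check that the excess disappears without REV3.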